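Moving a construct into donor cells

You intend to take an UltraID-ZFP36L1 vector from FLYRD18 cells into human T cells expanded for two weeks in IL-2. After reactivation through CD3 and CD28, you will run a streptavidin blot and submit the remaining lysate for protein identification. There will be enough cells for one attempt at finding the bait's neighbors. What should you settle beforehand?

The natural choice is to reuse the cell line's pulse of 50 µM biotin for 10 minutes, but it gives no clear labeling in expanded T cells. A sound vector can then look broken.

Give the T cells 500 µM for 16 hours at 37°C instead. This produces detectable labeling with ZFP36L1 after reactivation. Set up UltraID-GFP cells for comparison, and leave some transduced cells without added biotin, since the medium's own supply may contribute bands. Keep DMSO and stimulation equal throughout.

If you need a particular phase of the response, label a separate culture for 2 to 3 hours, trying 500 µM first. Expect usable mass spectrometry data but only a small overall difference from the control.

A weak short-pulse lane cannot tell you whether biotin enters slowly, is taken up by carboxylases or meets too little ligase, and the cause is still uncertain. You can, however, check for missing enzyme by probing an aliquot for the fusion. If it is absent, repair the construct or transduction. If it is present, proceed with the overnight incubation.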